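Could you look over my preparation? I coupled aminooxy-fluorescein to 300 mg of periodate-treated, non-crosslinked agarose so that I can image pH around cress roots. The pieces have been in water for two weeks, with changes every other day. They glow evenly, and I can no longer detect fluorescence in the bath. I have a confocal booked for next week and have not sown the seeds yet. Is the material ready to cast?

Much of the fluorescence in water-washed agarose can come from unattached dye, even when the bath is clean. Purify yours first, away from light.

Rinse with water, acetone and DMSO, then dissolve it fully in 40 mL DMSO. Add acetone until nothing more precipitates, filter, and soak overnight in 400 mL acetone. Rinse with water, then acetone, and air-dry for two days.

On your confocal, bleach several spots in a recast gel. Follow them for 500 seconds, extending one to 1–2 hours. Returning fluorescence means mobile dye and calls for another round.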